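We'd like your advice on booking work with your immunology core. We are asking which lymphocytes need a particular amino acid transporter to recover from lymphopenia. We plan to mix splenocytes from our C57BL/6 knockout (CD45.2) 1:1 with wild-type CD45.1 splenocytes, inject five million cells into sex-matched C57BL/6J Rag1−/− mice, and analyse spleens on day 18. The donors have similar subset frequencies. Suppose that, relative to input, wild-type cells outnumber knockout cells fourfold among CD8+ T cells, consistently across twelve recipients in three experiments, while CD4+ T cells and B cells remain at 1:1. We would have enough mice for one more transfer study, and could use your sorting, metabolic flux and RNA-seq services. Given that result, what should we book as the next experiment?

A fourfold difference across twelve recipients and three experiments is unlikely to be chance. Normalising to input deals with unequal mixing, and similar donor subset frequencies make a skewed starting population less likely. General damage to the knockout preparation, or rejection of it, should also have affected CD4+ T cells and B cells.

It is tempting, then, to sort the CD8+ cells for flux measurements and RNA-seq. But your competitors differ in more than the transporter. Reading the ratio as a gene effect assumes that CD45.1 cells are otherwise equivalent to cells from your knockout colony. Conventional CD45.1 mice carry a stretch of SJL-derived chromosome around the marker, and separately maintained lines can differ elsewhere too. A marker adequate for tracking cells need not be neutral during weeks of competitive expansion, when fourfold amounts to just two extra doublings.

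The 1:1 ratios in the other lineages seem to control for this, but they only exclude a difference shared by all lymphocytes. CD8+ cells have their own requirements for cytokines and class I recognition, so a background variant could affect them selectively, just as the transporter could. Repeating the same strain pairing would reproduce either effect equally well.

Metabolic and expression profiles would not settle the matter. Cells that have expanded differently will probably differ in both, whatever the cause, and you would have spent your last mice without tying the phenotype to the gene.

I would book one more transfer with flow cytometry as the readout. Give half the recipients knockout cells mixed with CD45.1 cells, and the other half wild-type CD45.2 littermate cells mixed with the same CD45.1 preparation, keeping the dose and day 18 endpoint. As a precaution, use several independent donors per genotype. The transporter's contribution is the difference between the two arms. If littermate CD8+ cells hold at 1:1, your interpretation is well supported, whereas a similar fourfold loss points to the strain pairing. I think a real transporter requirement is somewhat more likely than not, but I am confident that this comparison is the best use of the remaining mice.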